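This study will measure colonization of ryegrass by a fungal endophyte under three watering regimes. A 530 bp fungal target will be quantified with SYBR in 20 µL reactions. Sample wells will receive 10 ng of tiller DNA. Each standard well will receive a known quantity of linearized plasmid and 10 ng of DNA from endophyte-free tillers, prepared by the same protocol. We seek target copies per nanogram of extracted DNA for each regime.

Quantification will use the ordinary standard curve. We considered whether this fairly long product requires carrier DNA in the master mix. That precaution applies when some wells, typically plasmid dilutions in water, contain so little total DNA that they amplify less efficiently than the samples and inflate the estimates. Here every standard and sample contains about 0.5 ng/µL of ryegrass DNA, whatever its target count. The imbalance is absent, so the mix will be used without supplementation.

On each plate, we will regress standard Cq on log10 copies using a common threshold. Sample copies will be calculated as 10^((Cq − intercept) / slope), averaged over technical replicates and divided by the 10 ng loaded. Water blanks and endophyte-free DNA alone must be negative, and positive wells must show the expected melt peak. Samples below the lowest reliable standard will be reported as below the quantification limit. We will compare log-transformed colonization among watering regimes, treating the pot as the unit of replication.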